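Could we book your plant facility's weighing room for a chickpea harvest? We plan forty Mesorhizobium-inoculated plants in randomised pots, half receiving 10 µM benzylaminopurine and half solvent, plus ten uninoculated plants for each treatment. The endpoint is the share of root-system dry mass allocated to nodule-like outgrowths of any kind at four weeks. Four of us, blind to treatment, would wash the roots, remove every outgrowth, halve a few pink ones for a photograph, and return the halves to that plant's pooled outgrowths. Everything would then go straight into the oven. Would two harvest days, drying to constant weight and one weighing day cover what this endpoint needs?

Forty inoculated and twenty uninoculated plants give sixty root systems, or seven to eight per person on each harvest day. That allows roughly an hour per plant, which is reasonable for washing and picking four-week chickpeas. Washing can carry off some fine roots, but chickpea nodules are generally conspicuous and firmly enough attached for careful handling, and blinding keeps the effort from favouring either treatment. One extra day of growth is small at four weeks, and harvesting randomised pots blind should spread it across the groups.

At picking, tissue goes into either the outgrowth pool or the remaining roots. Benzylaminopurine can induce nodule-like structures without infection, so the pool may mix true nodules with pseudonodules. That would undermine a claim about infected or nitrogen-fixing tissue, but your endpoint includes outgrowths of any kind. Both belong in the numerator, and drying them together destroys no distinction you need. The uninoculated plants will also show what the treatment produces without added rhizobia.

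The few pink nodules taken for photography leave the pool only briefly. Halving them loses some water and a trace of sap, and both halves return to the same plant's sample, so essentially all their dry matter is retained. Going straight into the oven leaves little time for respiration or decay to consume it, and drying to constant weight removes differences in water content between tissues.

That leaves at most 120 samples, with each plant's share calculated as outgrowth mass divided by outgrowth plus remaining root mass. At two minutes each, weighing takes about four hours, and pooling within each plant should put any meaningful outgrowth mass within reach of an ordinary analytical balance. Two harvest days, drying to constant weight and one weighing day cover this endpoint, so go ahead with the booking as planned.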